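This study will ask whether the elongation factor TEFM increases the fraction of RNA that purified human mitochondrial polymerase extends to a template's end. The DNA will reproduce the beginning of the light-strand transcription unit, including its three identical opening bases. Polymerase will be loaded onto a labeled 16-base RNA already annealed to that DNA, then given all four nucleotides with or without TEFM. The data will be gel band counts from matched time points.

The usual approach, counting products extended from a labeled primer, has a weakness when this polymerase initiates at the light-strand promoter with only one nucleotide available. Two-base primers then slip or form dead ends, which is why the +1 to +3 trimer is used there. Our complexes will begin on a preassembled RNA:DNA scaffold and skip initiation entirely, so the standard analysis applies. We will subtract background, divide full-length counts by total lane counts, and compare that fraction with and without TEFM at each time point.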